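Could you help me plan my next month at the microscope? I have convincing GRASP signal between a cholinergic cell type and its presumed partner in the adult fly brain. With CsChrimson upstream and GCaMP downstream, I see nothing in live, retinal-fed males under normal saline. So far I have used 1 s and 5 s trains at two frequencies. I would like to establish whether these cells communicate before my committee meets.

Most people would turn up the LED and try more frequencies. That could use up your month, because an inhibited target can stay quiet through all of them. Spend the time on removing inhibition instead.

Begin each session on the partner's dendrites at the GRASP site, keeping any axonal measurements apart. Record your 5 s trains at 40 Hz in saline. Next, switch to saline containing 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and run identical trains with the blockers still on. Together they cover GABA-A, GABA-B and glutamate-gated chloride receptors. Include sessions with picrotoxin raised to 300 µM, since the best dose for your circuit is unknown.

Expect the cells to start flickering by themselves. You therefore need males raised without retinal in the same drugs, and should believe only light-locked rises that those controls lack. Aim for 10-20 flies per group, matched for mating state.

Show your committee both conditions. A recovered response supports a suppressed pathway without proving it monosynaptic. If nothing appears, call the question open.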